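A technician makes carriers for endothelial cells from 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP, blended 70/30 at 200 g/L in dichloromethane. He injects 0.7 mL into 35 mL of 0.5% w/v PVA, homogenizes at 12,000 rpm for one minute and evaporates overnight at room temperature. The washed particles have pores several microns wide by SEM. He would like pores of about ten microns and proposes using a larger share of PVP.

**Question 1. Does anything need correcting before he adds more PVP?**

No. The oil-to-water ratio limits pore size when it falls outside a narrow window. With an 80/20 blend, that window is about 2–2.5% v/v, somewhat above dichloromethane saturation. Pores stay submicron at 1% and become small or vanish from 3%. His ratio is 0.7 ÷ 35, or 2%, and pores of several microns are normal for 70/30 at that setting. Increasing the porogen is the right next step.

**Question 2. How should he prepare the new batch?**

He should move to 40/60 PLGA/PVP, which can be expected to give pores of ten microns or more. At 200 g/L, his 0.7 mL holds 140 mg of polymer, so he needs 56 mg PLGA and 84 mg PVP.

He injects this into the usual 35 mL of 0.5% w/v PVA and homogenizes at 12,000 rpm for one minute. After the solvent has evaporated overnight at room temperature, he freeze-dries the particles, washes away the PVP and keeps the fraction between the 40 and 100 µm sieves.

**Question 3. How should he check and finish the carriers?**

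He should measure pores on several particles by SEM, since the expected sizes are guides drawn from limited evidence. FTIR will show whether the larger load of PVP has washed out.

If the openings need further widening, he can treat the particles with 0.25 M sodium hydroxide and ethanol, mixed 30/70 by volume, for 0.5–3 minutes and then dilute fiftyfold in water. He should time this closely, because five minutes can destroy the cores. Finally, he should seed the old and new carriers and count cells per particle to see whether the larger pores improve loading.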